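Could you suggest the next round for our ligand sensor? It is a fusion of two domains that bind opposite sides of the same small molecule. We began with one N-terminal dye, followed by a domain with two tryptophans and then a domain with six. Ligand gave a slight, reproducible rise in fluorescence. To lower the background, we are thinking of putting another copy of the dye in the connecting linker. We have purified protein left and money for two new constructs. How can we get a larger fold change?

Spend your first construct on reversing the domains, and stay with one dye. Quenching requires contact, so the six-tryptophan domain is the better starting neighbour, provided its tryptophans are accessible. A linker dye might lower the background, but dyes that also quench each other in the bound state can leave you with a smaller fold change.

Leave about eight flexible residues after the N-terminal labelling tag and fifteen between domains, and purify by a C-terminal tag. Use ATTO520 if available.

Test old and new proteins together, with solvent controls. For each, record ligand-free fluorescence (F0), saturated fluorescence (Fsat), and the same concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden).

Let those readings choose your second construct. If Fden/F0 is close to one, move or change the dye to gain quenching. If it is large while (Fsat − F0)/(Fden − F0) is low, you already have unused quenching and need better release. Titrate the winner and fit a four-parameter logistic curve.

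Support for this ordering is narrow, so trust your own comparison, and expect a modest signal.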